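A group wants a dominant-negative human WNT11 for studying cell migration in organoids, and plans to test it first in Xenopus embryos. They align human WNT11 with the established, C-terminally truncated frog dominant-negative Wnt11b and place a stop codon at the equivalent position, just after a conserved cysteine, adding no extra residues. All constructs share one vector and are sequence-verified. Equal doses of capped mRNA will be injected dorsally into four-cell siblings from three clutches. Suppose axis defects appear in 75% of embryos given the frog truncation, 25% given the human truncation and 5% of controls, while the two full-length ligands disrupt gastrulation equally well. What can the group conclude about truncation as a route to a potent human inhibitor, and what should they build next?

The human truncation gives 25% defects against a background of 5%, so it seems to do something, though much less than the frog version at 75%. A shared vector and verified sequences make a cloning artefact unlikely. Siblings from three clutches and equal doses also make embryo quality or injection scatter poor explanations for so large a gap.

The full-length ligands perform equally, which argues that frog cells can make and respond to human WNT11. However, that dose may be saturating, and activity of an intact ligand says little about its fragment. Both excess and deficient Wnt11 signalling disturb gastrulation, so the defects alone do not even establish inhibition.

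The cut itself was borrowed from a construct that worked in one particular protein. Copying it assumes that aligned residues make equivalent ends. Yet Wnt11b is a paralogue of human WNT11, whose closer frog counterpart is Wnt11r. Truncation exposes previously buried surfaces and can strand cysteines without their partners, so differences that are harmless in the intact proteins could govern folding and secretion of the fragments. Ending directly on a conserved cysteine does not guarantee a stable boundary, and a few residues either way might matter considerably.

The embryo also gives the frog construct its own ligand to oppose, while asking the human fragment to inhibit a different one. If inhibition involves association with the ligand, that could understate its usefulness in organoids. I can therefore conclude only that this particular fragment produces fewer defects in frogs at this dose. I see no reason yet to abandon truncation for a different inhibitor design.

I would next build a small series of human truncations, with about five endpoints bracketing that cysteine, keeping both existing truncations as benchmarks. My two checks would be secretion into the medium and suppression of a response driven by human WNT11 in human cells, with the latter deciding the winner. I am confident that rejecting truncation now would be premature, but only moderately hopeful that moving the endpoint will deliver high potency.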